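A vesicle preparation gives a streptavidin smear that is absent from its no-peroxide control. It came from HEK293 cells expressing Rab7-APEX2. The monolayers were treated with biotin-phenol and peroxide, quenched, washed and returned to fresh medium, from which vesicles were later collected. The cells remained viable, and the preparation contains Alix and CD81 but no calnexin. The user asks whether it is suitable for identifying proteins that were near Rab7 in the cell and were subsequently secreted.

Yes, proceed with the usual pulldown. Labelling on the dish can fail when the targets are already-secreted vesicles dispersed in conditioned medium, and those need pelleting before the reaction. Here the proteins were labelled inside cells, before the collection medium was added, so they carried their biotin out with them. There is no reason to label the pellet. Lyse the vesicles, capture on streptavidin beads, and run mass spectrometry alongside the no-peroxide control. Read enriched proteins as candidates that lay near Rab7 during the pulse and were later released.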